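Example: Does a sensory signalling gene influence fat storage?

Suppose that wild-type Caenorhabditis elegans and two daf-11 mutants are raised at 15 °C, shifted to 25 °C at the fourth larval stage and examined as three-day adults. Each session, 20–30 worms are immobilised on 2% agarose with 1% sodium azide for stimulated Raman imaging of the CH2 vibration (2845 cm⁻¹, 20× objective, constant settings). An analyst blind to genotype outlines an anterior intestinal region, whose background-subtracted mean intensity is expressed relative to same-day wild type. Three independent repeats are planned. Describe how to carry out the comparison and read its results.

Stimulated Raman scattering at 2845 cm⁻¹ gives a signal proportional to the concentration of CH2 groups in the focal volume. Fatty acyl chains are rich in these groups, and lipid droplets pack them very densely, so droplets appear bright without staining. The intestine is the worm's main fat store, and its droplets contain mostly triglyceride.

Membranes and proteins also contribute, which raises the question of whether a brighter region really holds more stored fat. To mimic a substantial change in storage, these much weaker sources would have to change enormously between strains. In droplet-rich intestine, they mainly add a baseline that slightly compresses the fold difference. Outlining the same anatomical region in every worm also keeps the comparison consistent and avoids lipid-rich eggs. The measurement is therefore a sound index of intestinal fat.

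Grow all three strains in parallel with ample food. Development at 15 °C lets the temperature-sensitive mutants bypass dauer arrest, and the shift to 25 °C then brings out the adult phenotype. Mount worms shortly before imaging, use a consistent focal plane and choose settings that do not saturate the brightest animals. Have the blinded analyst outline the anterior intestine, subtract the background and divide each worm's value by that day's wild-type mean.

Plot the individual worms and the means of the three repeats. Compare each mutant with wild type using log intensities before normalisation, with repeat as a blocking factor, and report fold changes with confidence intervals.

A ratio consistently above one in both mutants indicates that daf-11 normally limits intestinal fat accumulation, while a ratio below one indicates that it promotes storage. Ratios near one with narrow intervals argue against a sizeable effect under these conditions. A change in only one mutant suggests a difference in allele strength or genetic background, whereas agreement between the two supports attributing the effect to daf-11.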